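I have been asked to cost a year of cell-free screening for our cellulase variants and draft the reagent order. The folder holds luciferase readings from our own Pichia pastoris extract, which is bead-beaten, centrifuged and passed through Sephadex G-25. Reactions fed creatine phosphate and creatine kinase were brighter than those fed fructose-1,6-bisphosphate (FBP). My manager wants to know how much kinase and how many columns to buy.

My budget depends on that ranking, and the column may have decided it. FBP needs the extract's glycolysis, which probably loses essential small molecules on G-25. Creatine phosphate brings its own enzyme. Before ordering, I'll remake extract without desalting and test both fuels at 20 mM in 35% extract, alongside a filtered portion, using one reporter and no-template blanks. Unfiltered, FBP could yield about twice what creatine phosphate does, though the evidence is thin. I won't substitute NAD and phosphate supplements: they apparently don't rescue filtered extract, and NAD can depress crude yields.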